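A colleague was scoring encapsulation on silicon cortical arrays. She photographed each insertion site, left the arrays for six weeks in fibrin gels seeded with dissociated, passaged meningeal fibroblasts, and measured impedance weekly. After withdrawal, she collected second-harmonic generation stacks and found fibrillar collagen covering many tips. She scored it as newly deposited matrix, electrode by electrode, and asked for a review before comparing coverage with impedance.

These arrays sat in fibrin seeded with dissociated cells, so there was no existing collagen membrane for them to pick up. Her interpretation is sound.

Collagen on tips becomes ambiguous when a device has been withdrawn from a brain. Native pia can detach with it and cover electrodes that had been in cortex, and second-harmonic imaging shows both pia and scar. In that setting, one matches vessels in the attached tissue to a photograph taken before insertion, then looks for large spikes on those channels as evidence that the tips had penetrated.

Her cultures contained no pia, and fibrin does not supply fibrillar collagen. The collagen she sees was made by the fibroblasts during the experiment. Her photographs therefore have no part to play in establishing its origin, and no pial category is needed.

She should proceed as planned, using the same imaging settings and threshold across arrays, measuring coverage at each tip, and comparing it with that electrode's final impedance. The review recommended keeping her scores as they stand.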